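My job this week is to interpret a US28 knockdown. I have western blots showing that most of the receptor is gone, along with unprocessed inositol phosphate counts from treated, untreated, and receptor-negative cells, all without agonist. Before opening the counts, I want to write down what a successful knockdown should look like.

A little US28 produces much of the full signal, as though most receptors were spare. I should therefore expect roughly half the activity after removing 90% of the protein, and possibly strong activity with no visible band. Expecting a tenth would make a good knockdown look like a failure.

I will subtract the receptor-negative reading from both label-normalized values, divide treated by untreated, and plot that against protein remaining. The evidence for one half is limited, so I will check it across several knockdown depths in our cells.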